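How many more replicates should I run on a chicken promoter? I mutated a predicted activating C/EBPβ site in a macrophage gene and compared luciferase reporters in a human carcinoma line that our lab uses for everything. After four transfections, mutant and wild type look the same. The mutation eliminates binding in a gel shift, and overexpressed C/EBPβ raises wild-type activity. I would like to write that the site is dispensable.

You first need evidence that this line can activate through such a site. If it cannot, both plasmids will read alike however often you repeat them. Flooding cells with C/EBPβ does not settle the matter, because it can raise transcription by other routes.

Papillomavirus reporters illustrate the risk. C33A cells respond to extra C/EBPβ yet can be indifferent to site mutations that reduce activity roughly fourfold in HeLa. Low levels of the SWI/SNF ATPases BRM and BRG1 may be why. The literature is mixed and gives no effect size for your gene, so test your system directly.

Put the same plasmid preparations into chicken macrophage cells and your carcinoma line in parallel. Add a reporter pair whose activating C/EBPβ site is already established. Check BRM, BRG1 and the balance of activating LAP to inhibitory LIP as well.

A drop confined to macrophages, together with your gel shift, means that the site depends on cell type. If the control mutant drops and yours stays within a predefined equivalence margin, you can call it dispensable in that assay.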